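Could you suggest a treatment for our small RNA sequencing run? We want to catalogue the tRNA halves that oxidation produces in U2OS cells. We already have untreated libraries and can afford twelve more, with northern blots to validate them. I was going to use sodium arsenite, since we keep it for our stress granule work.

Build the libraries from cells given 100 µM menadione for two hours. Prepare triplicates of vehicle, menadione, 5 mM N-acetylcysteine, and both compounds together. This antioxidant eliminates menadione's halves but spares arsenite's, so an arsenite catalogue could not be attributed to oxidation.

Menadione also yields more, because it both liberates RNases from the inhibitor RNH1 and oxidatively inactivates RTCB ligase. Arsenite manages only the former, and hydrogen peroxide only the latter.

Reports conflict, so confirm induction and rescue by northern blot before sequencing. Include a non-thiol antioxidant there, since N-acetylcysteine can react with menadione.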